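Can an untreated neighbour be trusted as a control? When only some cells in a tumour cluster express added focal adhesion kinase, those that break away can be mostly the others, possibly influenced by their altered neighbours. Compare the two kinds and the gene seems to prevent escape, although escape has risen overall. Sharing surroundings can mean sharing the treatment.

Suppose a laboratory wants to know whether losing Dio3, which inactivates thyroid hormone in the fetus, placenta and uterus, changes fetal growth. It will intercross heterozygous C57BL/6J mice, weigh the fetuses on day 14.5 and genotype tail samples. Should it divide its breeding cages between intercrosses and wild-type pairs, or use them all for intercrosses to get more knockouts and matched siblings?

Those siblings also live beside the experimental subjects, and whatever reaches both disappears when one is subtracted from the other. The uterus corresponds to the cluster, and the wild-type fetuses to its unaltered cells, with the complication that the mother is a mutation carrier too.

At this age, Dio3 intercross fetuses of every genotype tend to be light, with heavy placentas, possibly through altered hormone exposure. Siblings alone would suggest that growth is unaffected.

So divide the cages. Mate wild-type pairs from the same colony concurrently, matched for age and number of previous litters, and never pool their offspring with the intercross wild types. Compare knockouts with siblings for the effect of fetal genotype. Then compare the two wild-type groups for the shared effect, counting each mother as one replicate.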